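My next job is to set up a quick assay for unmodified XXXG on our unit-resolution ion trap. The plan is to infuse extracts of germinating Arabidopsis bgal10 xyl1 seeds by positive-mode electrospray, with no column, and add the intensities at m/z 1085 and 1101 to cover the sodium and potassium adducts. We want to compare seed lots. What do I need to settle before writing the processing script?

That sum is my weak point. Extracts from these germinating mutants contain XXXG carrying an extra oxygen, and its sodium adduct sits just 0.021 Da above ordinary XXXG's potassium adduct. The overlap is familiar from MALDI-TOF, but electrospray doesn't change the masses, and my trap can't split them either. I could be adding two compounds under one name.

Deprotonated ions would remove the metal from the problem. I'll book the facility's high-resolution instrument in negative mode, with a size-exclusion column running 50 mM ammonium formate and 0.1% formic acid. My extracts will be brought to 70% ethanol and get no glycanase.

The target is then 1061.341, well clear of oxidized XXXG at 1077.336. I'll verify the heavier ion by its fragment at 941, since it sheds 136 Da rather than 120. I should be prepared for a very faint target signal. That wouldn't tell me the molar split, because the two sugars may ionize quite differently.

I'm dropping the summed readout. The script will integrate the two negative ions separately and divide each by sucrose, provided sucrose is steady across lots.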